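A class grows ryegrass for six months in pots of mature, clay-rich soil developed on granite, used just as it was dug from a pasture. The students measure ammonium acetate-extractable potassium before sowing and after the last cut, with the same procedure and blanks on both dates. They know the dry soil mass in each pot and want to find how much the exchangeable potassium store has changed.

Question 1. When does subtracting the starting extraction mislead?

It misleads with freshly crushed rock, whose broken surfaces and fines probably dissolve in the reagent. That background fades during leaching and masks the buildup of weathering products.

Question 2. Does that apply to these pots?

It does not. This mature soil was never crushed, so acetate mainly recovers exchangeable potassium on both dates.

Question 3. What should the class calculate?

They should multiply each blank-corrected content per kilogram by dry soil mass and subtract initial from final. A negative answer means the exchangeable store shrank.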